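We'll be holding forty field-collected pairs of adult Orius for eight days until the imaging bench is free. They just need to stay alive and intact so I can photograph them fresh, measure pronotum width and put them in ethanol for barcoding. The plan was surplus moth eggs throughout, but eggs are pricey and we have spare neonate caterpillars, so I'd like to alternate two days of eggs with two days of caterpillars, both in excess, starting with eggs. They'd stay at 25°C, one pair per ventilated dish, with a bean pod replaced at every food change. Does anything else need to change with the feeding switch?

Adult Orius are generalist predators that readily take newly hatched caterpillars, so the switch gives them suitable food. Caterpillars may be somewhat less nourishing or harder to handle than eggs, which could matter if you were measuring fecundity. Here they only have to sustain adults for two days at a stretch, in excess, after two days on eggs. Pronotum width was fixed when the adult cuticle hardened, so diet won't move your measurement.

Live prey does raise the question of damage. Larger caterpillars can defend themselves, and some spin troublesome amounts of silk, but neonates swapped out after two days have little time to reach that point. They may nibble the bean pod, though it is replaced at each food change and should keep supplying moisture over that interval. Ventilation and the same turnover limit the opportunity for condensation and mold.

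Cannibalism is the other way to lose an intact specimen, but with just two adults per dish and surplus prey throughout, alternating foods adds little reason for it. The females will probably lay in the pods, yet their eggs take around four or five days to hatch at 25°C, so each pod leaves before nymphs appear. A few field-collected adults of unknown age may die during the eight days, as they might on eggs alone.

Your schedule ends on caterpillars, so there will be prey DNA in the gut when the bugs go into ethanol. Moth eggs would also have left lepidopteran DNA there, however, and the bug's own tissue will ordinarily supply far more template. The switch creates no new barcoding problem, and I see no reason to add a fasting period or rearrange the feeding order for it.

Nothing else needs to change. Alternate the eggs and caterpillars as you propose, with the same dishes, temperature and pod replacement, until the bench is free.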